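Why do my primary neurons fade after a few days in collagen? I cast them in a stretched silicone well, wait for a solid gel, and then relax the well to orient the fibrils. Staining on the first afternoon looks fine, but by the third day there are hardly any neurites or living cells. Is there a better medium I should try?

Change when you relax the well before changing the medium. Compressing collagen that has already set can produce just this delayed death, even in round, freshly isolated neurons. The solid network probably transmits damaging stress, although that mechanism is unproven.

Start fresh gels. Load cold, neutralized collagen and cells into a well stretched by 30–40%, wait about five minutes at room temperature, and let go while the mixture is partly liquid. Then allow 30 minutes at 37 °C before feeding. Timing is the main fix, since neurons tolerate even 50% when released this early, while a smaller stretch released late is not known to be safe.

Use labelled collagen to find your earliest release that gives good alignment. At around three minutes there are usually too few fibrils.

The evidence is qualitative and limited to embryonic hippocampal neurons at 50% stretch, so include an unstretched gel. Compare live/dead staining and metabolic activity on day 3 or later. If that control also dies, investigate your medium and dissociation.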